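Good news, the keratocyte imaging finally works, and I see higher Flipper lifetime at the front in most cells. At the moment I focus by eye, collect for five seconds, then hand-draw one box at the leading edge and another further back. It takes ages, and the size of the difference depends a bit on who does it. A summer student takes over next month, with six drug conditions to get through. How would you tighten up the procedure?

I'd script the regions first and keep them off the very edge. On glass, the outer 1 to 2 µm reads high even without protrusion, probably because it includes unattached membrane, so box placement changes your answer.

1. Lock focus at a fixed offset from the coverslip reflection.
2. Fix laser power, temperature and staining time. Keep five seconds only if smearing is acceptable, since keratocytes can move a micron meanwhile.
3. Segment each cell automatically and fit the lifetime slope across bands from about 3 to 10 µm behind the front. Pool each band's photons, aiming for 10,000. Thin lamellipodia may mix both membranes further in, so check that starting 1 µm deeper barely changes the slope.
4. Set exclusion rules beforehand, blind the filenames and record speed, since drugs may abolish the front.
5. Collect about 15 cells per condition on three days, with daily vehicle controls.

Before starting the drugs, have the student and yourself measure one dish independently and check that you agree.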